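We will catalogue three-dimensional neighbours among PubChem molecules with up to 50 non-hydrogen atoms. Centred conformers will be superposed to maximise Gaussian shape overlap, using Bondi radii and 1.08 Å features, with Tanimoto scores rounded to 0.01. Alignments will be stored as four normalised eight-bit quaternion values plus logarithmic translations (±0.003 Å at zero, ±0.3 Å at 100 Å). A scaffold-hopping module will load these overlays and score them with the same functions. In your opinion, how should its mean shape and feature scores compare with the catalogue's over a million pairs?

The main question is how far compression moves atoms compared with the width of the Gaussians. Eight-bit quaternion components have steps of about 0.008, giving a typical rotation error of roughly half a degree after renormalisation. That moves an atom 4 Å from the centre by about 0.03 Å, and one at 10 Å by under 0.1 Å.

The coarse end of the translation scale is never reached, because centred conformers overlap best within a few ångströms of zero, where errors should be roughly 0.01 Å or less. Losing several hundredths of a Tanimoto unit would take displacements of a few tenths of an ångström, against radii of about 1.7 Å for carbon and 1.08 Å for features.

Shape is at a maximum, so its errors are downward and will not average away, but they are second order, roughly 0.001 or less. Features were not optimised, so their individual changes can be larger but go both ways and mostly cancel.

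I would expect both means to match the catalogue's to roughly 0.001, well within its 0.01 precision. Some individual pairs will differ by a rounding step, and a million pairs may reveal a tiny shape deficit, but it will not matter for scaffold hopping.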